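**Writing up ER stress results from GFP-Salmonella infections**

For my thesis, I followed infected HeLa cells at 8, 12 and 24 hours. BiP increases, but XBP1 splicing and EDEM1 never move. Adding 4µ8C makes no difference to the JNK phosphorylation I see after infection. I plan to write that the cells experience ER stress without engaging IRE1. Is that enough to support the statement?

No, those data leave IRE1 status open. Making spliced XBP1 takes both cleavage by IRE1 and joining by RTCB, and Salmonella infection can sharply reduce RTCB. Meanwhile, phosphorylated IRE1 can reach JNK through TRAF2, a route that 4µ8C spares. EDEM1 merely follows spliced XBP1, and BiP is not specific to IRE1. Everything you describe is compatible with an active sensor.

What you need most is an early look at IRE1 itself.

1. Start sampling at 1 hour, then continue at 4, 8 and 20–24 hours, each with its own mock. Take RNA and protein, protecting the protein with phosphatase inhibitors. Your current series may begin after the peak.
2. Immunoblot for IRE1 phosphorylated at Ser724 and for total IRE1. The fold change is (phospho/total, infected) ÷ (phospho/total, mock). Make sure knockdown removes the band, and let the spread among replicates define a real increase.
3. Follow splicing, RTCB protein and phospho/total JNK in the same experiment.
4. Because JNK has several activators, run independent IRE1 siRNAs beside 0.5 µM KIRA6 and 25 µM 4µ8C. A response blocked by the siRNAs and KIRA6 but untouched by 4µ8C points to IRE1 kinase signalling. The siRNAs are essential, as KIRA6 has off-target effects and dampens the RNase too.
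5. Should phosphorylation rise without splicing, give infected cells tunicamycin to see whether they can splice at all. Your GFP also lets you sort out bystanders, which may behave differently.

Judge each time point separately. Reproducibly higher phosphorylation, ideally with IRE1-dependent JNK activation, means active IRE1. Claim RNase activity only if IRE1-dependent splicing rises. If both readouts are flat and the controls work, write "no detectable activation".

Not every lab finds this pattern, so let your own blots decide. Even if RTCB falls, describe it as a plausible explanation unless restoring it rescues splicing.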